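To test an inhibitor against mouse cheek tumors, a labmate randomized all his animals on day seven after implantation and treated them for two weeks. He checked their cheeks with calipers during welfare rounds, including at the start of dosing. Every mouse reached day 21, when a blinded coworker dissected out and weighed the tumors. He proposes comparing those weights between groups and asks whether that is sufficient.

Early caliper readings of a mouse's cheek include normal muscle and can approach 100 mm³ with barely any tumor. That undermines an experiment when those readings select animals, define strata or serve as denominators.

Here they did none of those things. Allocation followed the calendar, and the outcome came from a balance, so his comparison is sound without baseline imaging. He should include every mouse, plot individual weights, and report the difference between groups with a confidence interval, using Welch's t-test if the distributions are suitable.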